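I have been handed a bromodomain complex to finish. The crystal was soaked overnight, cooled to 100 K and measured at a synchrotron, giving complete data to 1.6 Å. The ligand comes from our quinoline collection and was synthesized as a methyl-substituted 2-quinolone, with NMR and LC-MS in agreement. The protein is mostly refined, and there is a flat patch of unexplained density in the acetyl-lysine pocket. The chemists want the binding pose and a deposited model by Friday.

Can I take the connectivity from the synthesis record? I would hesitate with a quinoline N-oxide, because its oxygen can move from nitrogen to a ring carbon, apparently during X-ray exposure, however pure the stock. This compound was made as the 2-quinolone, though. Its oxygen is already on carbon, and there is no N–O bond to rearrange. The ordinary procedure applies.

First I will generate one set of restraints from the supplied compound. I will read through the file to make sure that the ring is planar, the lactam C=O is near 1.24 Å and the hydrogens match the intended tautomer.

Next I will clear any automatically placed waters from the pocket, refine the protein and calculate a difference map before the ligand goes in. That gives me a view of the site that my choice of pose has not influenced, and I will save it for the figure.

Then I will fit the fused rings, using the methyl and carbonyl bumps to set their direction. Flat ligands are easy to put in backward, so I will look at the flipped pose too and check that the lactam has sensible hydrogen-bond partners.

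After that I will refine the complex with the connectivity fixed, restore the waters that have convincing density, and compare the ligand's B-factors with those of the surrounding side chains. If the whole ligand is weak, I will refine a single occupancy for it. I will finish by inspecting residual peaks, clashes, geometry and the local fit to the map.

Provided those checks are satisfactory, I will deposit the compound as supplied and send the chemists the pose with its contacts. Nothing here calls for refining rival isomers or splitting the frames by dose.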